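On galactose plates, which switch an introduced gene fully on, yeast can fail to grow whether they make a potent enzyme or its disabled mutant. Catalysis seems irrelevant, but the abundant mutant probably retains slight activity. A control that is only impaired can reproduce the effect that it was meant to exclude.

Worked case.

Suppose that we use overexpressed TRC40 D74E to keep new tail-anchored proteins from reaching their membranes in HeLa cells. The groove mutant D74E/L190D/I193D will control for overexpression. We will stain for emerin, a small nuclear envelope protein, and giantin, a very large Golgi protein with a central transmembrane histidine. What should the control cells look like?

Again the control is a plentiful protein, presumed inert. The groove mutant corresponds to the disabled enzyme, and mislocalisation to failed growth, so persistent trapping could be dismissed as an overexpression artefact.

Here, though, the effect depends on the client. Expect emerin to localise normally and giantin to stay diffuse. The aspartates release ordinary clients but retain golgins with a central histidine, possibly because the groove's selectivity has shifted.

Before calling giantin's behaviour groove-independent, add the charge-reversed D74E/L190K/I193K at similar expression. Check by digitonin washout that the diffuse pool is cytosolic, and compare bait-normalised pull-downs. Release with lysines would suggest charge-sensitive groove binding, whereas retention by both mutants would suggest another mode.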